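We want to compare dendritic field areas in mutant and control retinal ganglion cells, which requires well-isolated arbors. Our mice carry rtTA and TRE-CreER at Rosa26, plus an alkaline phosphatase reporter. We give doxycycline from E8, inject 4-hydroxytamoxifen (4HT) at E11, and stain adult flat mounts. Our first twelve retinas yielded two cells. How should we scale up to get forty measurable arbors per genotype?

Move the doxycycline start to E3, counted from the plug, before you breed more animals. A Tet-responsive promoter left idle beyond about E5 can lose inducibility, probably through epigenetic silencing. Extra 4HT cannot activate CreER that was never made, so scaling up your present schedule would mostly produce more empty retinas. Keep the E11 injection, continue doxycycline through E12, and titrate 4HT afresh. The window is approximate, so confirm it in a pilot with doxycycline-only controls, then use that pilot's yield of isolated arbors to size the genotype comparison.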